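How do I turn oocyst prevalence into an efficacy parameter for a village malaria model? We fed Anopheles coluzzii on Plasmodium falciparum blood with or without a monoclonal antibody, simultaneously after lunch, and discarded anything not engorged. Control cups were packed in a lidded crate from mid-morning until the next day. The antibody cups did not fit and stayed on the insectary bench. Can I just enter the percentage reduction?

That percentage probably overstates protection, and your model would inherit the error. Your controls were in the dark, which increases both prevalence and oocyst load in this mosquito. Feeding together and picking engorged females does not cancel the effect. Redo the feeds with both arms treated alike: dark for three hours before, covered with foil during, and boxed for about 18 hours after. Then calculate 100 × (1 − treated/control) and use that estimate, noting the control infection intensity. Your present data cannot distinguish the antibody's contribution from the crate's.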